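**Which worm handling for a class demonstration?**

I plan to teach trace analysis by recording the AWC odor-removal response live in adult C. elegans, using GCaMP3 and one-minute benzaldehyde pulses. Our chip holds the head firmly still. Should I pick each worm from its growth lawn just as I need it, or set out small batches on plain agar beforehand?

**Best answer**

People usually fear motion artefacts, but your chip takes care of those.

Your options give the animals different recent pasts, and healthy living things can differ sharply in responsiveness depending on how they were kept. Rat insulin-producing cells left for a week without serum stay alive yet, for unknown reasons, can stop dividing in response to glucocorticoids.

In your case the wait helps. Worms straight off food can show no discernible rise at all, leaving your class with only noise to analyse. Nobody has settled why, and results aren't consistent across labs, so rehearse on your own rig.

Plan on plain agar. Try separate batches of at least ten at 0, 15, 30, 60 and 120 minutes without food, against buffer-only switches. On the day, stagger the batches so that each gets the shortest wait that worked reliably, loading time included.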